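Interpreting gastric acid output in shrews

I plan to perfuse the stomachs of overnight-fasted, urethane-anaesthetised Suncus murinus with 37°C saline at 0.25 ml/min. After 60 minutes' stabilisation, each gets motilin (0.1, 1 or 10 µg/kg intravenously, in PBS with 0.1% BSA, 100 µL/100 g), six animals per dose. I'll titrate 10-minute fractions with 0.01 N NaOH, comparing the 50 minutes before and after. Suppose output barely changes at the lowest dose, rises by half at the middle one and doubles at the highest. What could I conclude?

Imagine we report that motilin stimulates acid secretion and turn out to be wrong, despite steady baselines. What could the before-and-after comparison have missed?

One candidate is the injection itself, since every animal receives fluid and albumin just as the response period begins. To explain our result, that would have to raise output by 50 to 100%. But we are giving only 1 ml/kg of buffer containing 1 mg/kg of albumin, a tiny addition to the circulating pool. More decisively, the lowest-dose group gets the same vehicle and volume over the same timetable and barely changes. A vehicle effect, or drift under urethane, should appear there too, and neither explains a response graded with motilin dose.

Now let's go back to collection, where an artefact could follow dose. Motilin contracts the shrew stomach, so it might squeeze out acid that was already there. To double the total, that hidden pool would need to hold a full 50 minutes' worth of basal secretion. We have already flushed a small, fasted stomach with 15 ml of saline during stabilisation, so such a reservoir is unlikely. Squeezing could inflate an early fraction, but it would tend to give a brief spike followed by a dip. Our 10-minute fractions let us see that, provided we calculate total acid per fraction rather than concentration alone.

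We can therefore conclude that intravenous motilin increases gastric acid output dose-dependently in fasted, urethane-anaesthetised Suncus, most likely by stimulating secretion. There is little effect at 0.1 µg/kg, and the lowest effective dose tested is 1 µg/kg. We have not shown that 10 µg/kg is maximal, whether the action is direct or relayed through histamine or nerves, or whether endogenous motilin does the same in conscious animals.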